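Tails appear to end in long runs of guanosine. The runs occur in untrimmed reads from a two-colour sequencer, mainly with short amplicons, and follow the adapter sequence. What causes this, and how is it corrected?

These runs are a sequencing artefact. Two-colour instruments call G when they detect no signal. With a short amplicon, the read passes through the insert and adapter and runs out of template, so the remaining dark cycles are called as G. Real guanylation would lie between the poly(A) tract and the adapter.

Trim the adapter and everything after it, for example with Cutadapt's -a option, supplying the adapter ligated directly to the RNA. Require about 10 bases of overlap, remove any UMI, and keep reads containing the adapter for terminal base analysis. Ordinary quality trimming often fails because the false Gs can have high quality scores. Avoid blanket poly(G) trimming, which can remove real terminal Gs, and note that fastp enables it automatically for recognised two-colour data.

After trimming, the long runs should be gone, leaving mostly single or double Gs on a minority of tails. A pure poly(A) spike-in, if included, gives the background rate. The run does not need repeating.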